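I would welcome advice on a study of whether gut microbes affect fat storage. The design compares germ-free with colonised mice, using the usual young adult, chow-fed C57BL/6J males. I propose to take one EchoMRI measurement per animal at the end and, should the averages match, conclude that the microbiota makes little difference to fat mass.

Matching scans would not establish that. Killing a germ-free mouse and removing its oversized caecum lowers its fat reading by anywhere between a twentieth and a half. Caecal material counted as fat is the likeliest cause, although the killing and cutting may matter too.

Use two people at necropsy. The first removes the telltale caecum. The second, unaware of group or caecal size, excises and weighs the visceral white, inguinal white and interscapular brown depots within predefined boundaries. Base your conclusion on each depot's weight, presented as an index of adiposity.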